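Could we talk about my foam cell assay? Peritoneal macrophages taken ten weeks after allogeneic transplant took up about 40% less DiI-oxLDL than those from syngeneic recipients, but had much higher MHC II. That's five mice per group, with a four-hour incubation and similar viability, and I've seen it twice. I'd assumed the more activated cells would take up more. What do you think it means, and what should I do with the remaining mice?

Your result makes biological sense, and my best bet is interferon gamma from donor T cells. It raises MHC II and can lower CD36 and SR-A, so activated macrophages can take up less oxLDL. Alternatively, the allogeneic response may have replaced large resident macrophages with small monocyte-derived ones, which are naturally high in MHC II. The macrophages are also largely donor-derived by now, so lower uptake could be inherited from the donor strain. Such effects don't hold everywhere, so check cells from untransplanted mice of both donor strains.

I'd use the remaining mice in this order.

1. Repeat the assay by flow, staining for F4/80, ICAM2, MHC II, CD36, SR-A and a donor marker. Lower uptake within matched subsets suggests the cells themselves differ, while equal uptake points to a changed mixture.
2. Include binding at 4°C and competition with excess unlabeled oxLDL. Less specific binding would support fewer receptors, whereas normal binding points toward internalization.
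3. Load cells with about 50 µg/mL oxLDL for 24 to 48 hours and measure cholesteryl ester or Oil Red O, including untreated wells. Interferon gamma also reduces efflux, so lower uptake needn't mean fewer foam cells.
4. Treat spare syngeneic cells overnight with about 20 ng/mL interferon gamma to see whether it mimics the effect. Showing that it is responsible would take blockade in vivo, probably in a new cohort.

If cells are scarce, prioritize the first and third. Freeze plasma and sorted cells from every mouse, and keep the aortic roots if the recipients are prone to atherosclerosis. Resistant donors such as BALB/b may give smaller plaques than B6 even while their T cells worsen disease. Next time, compare same-donor marrow with and without T cells, using a syngeneic pair to check that any effect needs a mismatch.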